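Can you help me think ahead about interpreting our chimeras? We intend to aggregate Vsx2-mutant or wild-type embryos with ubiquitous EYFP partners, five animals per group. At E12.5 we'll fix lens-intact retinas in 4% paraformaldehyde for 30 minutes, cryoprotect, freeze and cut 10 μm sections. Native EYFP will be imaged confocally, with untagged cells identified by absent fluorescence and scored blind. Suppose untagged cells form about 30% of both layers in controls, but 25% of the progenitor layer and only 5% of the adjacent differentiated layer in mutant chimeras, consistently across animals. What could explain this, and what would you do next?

Newborn retinal neurons move inward from the overlying progenitors, so the two layers should have similar compositions, as your controls do. Mutant cells reach only a fifth of their expected share.

Holes also lack fluorescence, but to create this pattern they would have to favour the progenitor layer, only in mutant chimeras, in animal after animal. That is implausible with identical processing, and holes in the differentiated layer would shrink the deficit.

The likeliest explanation is a cell-autonomous delay in differentiation that normal neighbours fail to rescue. Next, stain for POU4F and cleaved caspase-3 with a nuclear counterstain to distinguish fewer neurons being born from misplacement or death, and examine a later stage for catch-up.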